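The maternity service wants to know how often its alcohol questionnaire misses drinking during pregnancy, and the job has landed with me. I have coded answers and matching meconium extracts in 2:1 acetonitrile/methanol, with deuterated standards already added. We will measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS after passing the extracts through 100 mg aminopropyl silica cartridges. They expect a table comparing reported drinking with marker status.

A rushed table could blame the questionnaire for errors in my chemistry. Interfering peaks could look like unreported drinking, while suppression could hide weak positives. Eluting with methanolic ammonia invites that trouble, and 5% formic acid in methanol also releases impurities with EtG.

So I need to separate before I count. Once the cartridges are conditioned, loaded, washed with methanol and dried, I will take EtS off with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Acetonitrile is the crucial choice because EtG and the impurities remain bound in it.

Only then will I wash out the impurities with 1 mL of 1% formic acid in methanol, followed by 1 mL methanol. After three minutes of drying, 1 mL of 3% formic acid in methanol will release EtG. I will evaporate the two eluates apart to avoid forming ammonium formate.

Support for these conditions is narrow, so I will check all fractions from a spiked blank specimen and weaken the acid wash if it contains EtG. Marker status can then be assigned against calibrators made in meconium.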